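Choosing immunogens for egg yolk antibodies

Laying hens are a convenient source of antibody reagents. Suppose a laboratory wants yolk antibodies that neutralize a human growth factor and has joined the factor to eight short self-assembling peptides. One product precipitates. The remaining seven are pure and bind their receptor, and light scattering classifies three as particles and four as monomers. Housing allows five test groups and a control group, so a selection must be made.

The precipitated product can be discarded, but all seven others remain candidates. Light scattering describes a protein in dilute buffer, and a fusion with no detectable assembly there may nevertheless be substantially more immunogenic than the free antigen. Reversible association in tissue and interaction with antigen-presenting cells are possible, unproven explanations.

Receptor dissociation may expose differences that sizing misses. Equimolar fused and unfused factor are passed over immobilized receptor, and release is followed by surface plasmon resonance for fifteen minutes. For simple binding, ln(R/R0) = −koff × t, where R is the response and R0 its value at the start of dissociation. About six replicates are needed because any slowing may be slight. Slower release counts in a construct's favor, while its absence is no ground for rejection.

The five groups should span different peptide types and include apparent monomers, with ties going to small or shielded scaffolds. Control hens receive the same domain unfused, at matched dose and adjuvant. Since support for this approach is limited, neutralization, antigen titers and anti-scaffold titers should settle the choice and be checked against the screening results.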